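What does a purification throw away? When immunologists isolate mouse neutrophils by pulling the other cells out of blood, yields are poor if many neutrophils have platelets stuck to them. Those neutrophils, though wanted, probably leave with the rejected cells.

Or take a sugar-coated protein purified on an antibody column. Only some molecules are retained, and the product can bind other antibodies differently, probably because its sugars are atypical. In both cases, the target comes in several forms, and the method favours some of them.

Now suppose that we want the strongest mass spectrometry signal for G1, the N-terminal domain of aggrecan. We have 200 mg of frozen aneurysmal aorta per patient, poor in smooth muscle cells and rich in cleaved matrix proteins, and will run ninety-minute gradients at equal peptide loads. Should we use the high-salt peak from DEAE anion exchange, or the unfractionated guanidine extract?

Our target also has several forms, and we will see only those that the column favours. G1 still joined to charged glycosaminoglycan chains is kept, like the platelet-free neutrophil or the well-bound glycoprotein. G1 cut loose from those chains elutes early. Looking only at the high-salt peak, we could call an abundant domain scarce.

The immunologist can remove platelets beforehand, but our fragments are made in the patient. And here is something you have to be told: in this tissue, proteoglycans are enriched only about threefold, and the loss of G1 outweighs the gain. Expect weaker G1 peptides, for versican too, even while the C-terminal G3 domain tends to strengthen.

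So choose the unfractionated extract. Dialyse it, deglycosylate, digest with trypsin, and report G1 apart from G3, since summing them can hide both changes.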